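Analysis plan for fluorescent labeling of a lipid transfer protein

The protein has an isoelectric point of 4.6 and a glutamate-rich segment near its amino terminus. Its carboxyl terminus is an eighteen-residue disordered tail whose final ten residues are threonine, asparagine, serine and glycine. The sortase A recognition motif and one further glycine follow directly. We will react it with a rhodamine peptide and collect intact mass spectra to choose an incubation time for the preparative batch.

Each spectrum records a mixture that develops as sortase cleaves the motif and transfers the protein to the dye peptide or, sometimes, to water. Substrate can linger when aspartates and glutamates cluster in roughly the five positions before the motif, even on a disordered tail. In this construct those positions are uncharged, and the glutamate-rich segment lies at the other end of the chain. The long tail also keeps the motif clear of the fold. We will therefore use the existing construct without a spacer.

The pilot will run at room temperature with the dye concentration intended for the full batch. Aliquots will be taken at 30-minute intervals over four hours. After deconvolution, solvent adducts, including acetonitrile at +41 Da, will be assigned to their parent species. Conversion will be reported as product area divided by the summed areas of product, substrate and hydrolyzed protein.

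The earliest time at which product levels off will set the preparative incubation. Purified conjugate will then be compared with native protein in a lipid transfer assay.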